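If you ran a magnetic resonance scanner, you would naturally assume that dark lamps make no radio noise. But lighting can interfere with weak deuterium signals after you flick the switch, probably because its electronics still have power. Compare on with off, and you may clear the culprit. You have to throw the breaker.

A soil microbiologist puts similar trust in a massive dose of radiation. Yet Deinococcus can survive in dry soil, and a few cells, once watered, may multiply enough to inflate the count of a strain added later. Both people have mistaken applying a treatment for achieving its purpose.

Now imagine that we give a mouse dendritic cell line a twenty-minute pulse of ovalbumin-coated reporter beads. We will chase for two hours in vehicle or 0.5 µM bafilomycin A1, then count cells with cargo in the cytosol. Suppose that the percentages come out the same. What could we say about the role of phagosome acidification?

Ask yourselves what tells us that the process stopped. We know only that we treated it, and whatever survives a treatment can go on driving a sensitive response. The drug is our light switch, or our radiation. Any remaining acidity is our surviving bacterium. We could announce that pH is irrelevant while acid was triggering escape in both tubes.

So we may say only that strong acidification appears unnecessary. Even this dose can leave these phagosomes mildly acidified, and that is probably why ammonium chloride can abolish escape where bafilomycin fails. The evidence across labs is mixed, so find out in your own cells. Put pHrodo on matching beads and watch for a climb from the starting signal. Run ammonium chloride alongside, throughout the chase, at the lowest dose that removes the climb. If escape survives that too, acidification is dispensable as far as your assay can tell. If it stops, say that mild acidity may matter, since the base also swells compartments and changes trafficking.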